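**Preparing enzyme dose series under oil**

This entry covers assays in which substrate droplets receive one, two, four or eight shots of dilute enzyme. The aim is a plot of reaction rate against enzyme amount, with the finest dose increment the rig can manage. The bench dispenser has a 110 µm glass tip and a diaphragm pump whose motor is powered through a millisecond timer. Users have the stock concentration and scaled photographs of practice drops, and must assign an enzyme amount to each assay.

New users usually reach for low pressure and a long pulse. Expect that to roughly double the smallest dependable increment.

1. **Begin at maximum pressure and 10 ms, without a restrictor.** The pump starts from rest, and a strong drive probably clears the tip's capillary threshold sooner and more consistently.
2. **Measure several drops in oil using V = πd³/6.** Measured diameters are needed because steady-flow estimates overstate brief shots.
3. **Trim 1–2 ms at a time until delivery turns erratic, then step back.** The shortest stable pulse sets your increment, perhaps 25 nL. Evidence across rigs is lacking, so use your own value.
4. **Map longer pulses and fit the stable range with an intercept.** Doubling the duration need not double the dose.
5. **Ease the pressure if liquid jets, and recalibrate.** Each pressure, needle and fluid has its own curve.
6. **Verify with fresh enzyme drops.** Every assigned amount equals concentration × mean volume × shot count, so a volume error affects the whole series. Single shots may vary by about 15%.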